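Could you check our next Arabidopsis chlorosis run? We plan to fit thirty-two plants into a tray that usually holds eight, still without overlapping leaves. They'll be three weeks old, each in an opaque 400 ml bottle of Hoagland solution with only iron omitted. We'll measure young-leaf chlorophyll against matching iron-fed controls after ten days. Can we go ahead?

Quadrupling the numbers raises the question of whether something gets rationed, since effects dwindle when their ingredients are stretched. Surplus oxygenase in a cell extract, for example, can lower activity, probably by tying up scarce helper proteins. Among iron-starved plants, the stretched ingredients seem to be manganese and zinc, which enter by the iron-uptake machinery and promote yellowing. Plants crowded into one pot therefore stay greener.

For that to happen, roots must share a solution. Yours have separate bottles, so no plant can take another's metals, however full the tray. Each keeps 400 ml with normal manganese and zinc, which suits strong chlorosis. Go ahead with all thirty-two.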